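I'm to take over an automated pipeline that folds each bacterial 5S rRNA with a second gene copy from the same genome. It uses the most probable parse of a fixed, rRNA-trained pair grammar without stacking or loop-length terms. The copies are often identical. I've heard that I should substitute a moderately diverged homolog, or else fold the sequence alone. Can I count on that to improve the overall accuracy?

Yes, I can. An identical gene copy is the same input as the target itself, and on that input this grammar overcalls. It finds about as many true pairs as the single-sequence grammar, but the share of its calls that are right is some 10 points lower. Folding alone removes that penalty. A homolog at 55–80% identity does better still, lifting both sensitivity and that share about 20 points above folding alone. I'll have the pipeline seek such a homolog in other genomes, and switch to single-sequence folding whenever it finds only exact copies.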